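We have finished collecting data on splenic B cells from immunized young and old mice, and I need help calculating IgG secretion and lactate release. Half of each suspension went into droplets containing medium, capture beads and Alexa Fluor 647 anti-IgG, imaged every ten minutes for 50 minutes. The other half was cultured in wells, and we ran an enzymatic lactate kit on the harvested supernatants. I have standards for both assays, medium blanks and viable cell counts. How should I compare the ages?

Start by building a calibration curve of bead-to-droplet fluorescence ratio against known IgG concentration, since every secretion rate depends on it.

That ratio becomes unreliable when live B cells share droplets with an enzymatic lactate mix, because together they can destroy A647 fluorescence. Your kit only touched harvested supernatant. The imaged cells never met it, so the usual analysis applies and no extra compatibility runs are needed.

1. Identify the rising, usable part of the calibration curve, using standards acquired with the same beads, probe concentration and imaging settings as your samples.
2. Select droplets containing exactly one cell. Remove those that merged, left the field or were tracked incorrectly.
3. Calculate the ratio at each time point, and use empty droplets in the same chamber to establish background and a detection threshold.
4. Call a cell a secretor when its signal rises over time and passes that threshold. Report cells that remain at background as below detection.
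5. Convert ratios to concentrations, fit concentration against time, and multiply the slope by droplet volume to obtain the secretion rate. Fit only points within the usable range, and report a lower bound for cells that exceed it too quickly.
6. For every mouse, summarize the percentage of cells secreting and the median rate among secretors.
7. Read supernatant lactate from its own standard curve, correct for dilution, and subtract the medium blank. Multiply by culture volume, then divide by viable cell number and incubation time to get average release per cell.
8. Compare ages with the mouse as the unit of replication, showing individual animals and confidence intervals.

Your lactate values are population averages. You can relate them to IgG output across mice, but they cannot show whether the particular cells secreting the most antibody also release the most lactate.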